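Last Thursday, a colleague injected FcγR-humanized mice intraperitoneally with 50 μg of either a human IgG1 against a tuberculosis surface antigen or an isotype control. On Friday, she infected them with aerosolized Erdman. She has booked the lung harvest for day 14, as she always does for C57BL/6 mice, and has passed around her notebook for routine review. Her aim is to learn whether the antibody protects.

She should rebook the harvest for about day 21 and give another 50 μg on day 10. Sharing the C57BL/6 background does not guarantee the same early infection course. Humanized controls can run low at two weeks before catching up by four, so her current date could hide real protection. The extra week still ends before anti-human IgG is expected, at four to five weeks. Because this timing has only one laboratory's support, she should confirm that her control counts leave room for the reduction she hopes to see.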